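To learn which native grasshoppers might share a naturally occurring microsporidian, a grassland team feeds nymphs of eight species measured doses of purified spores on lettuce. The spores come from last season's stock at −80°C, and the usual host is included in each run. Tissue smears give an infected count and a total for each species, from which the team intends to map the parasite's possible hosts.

A nymph scores positive when at least one swallowed spore establishes an infection. Expected successes are roughly dose × spore potency × host susceptibility. If storage lowers potency, a permissive host may have successes to spare while a marginal host drops to practically none. Hence the control can pass beside a false negative. It follows that, before calling any species uninfected, you must feed it spores purified from live hosts that day and never frozen. The loss has only slender support, from nematodes, so check it by giving your poorest confirmed host equal doses of one preparation before and after storage.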